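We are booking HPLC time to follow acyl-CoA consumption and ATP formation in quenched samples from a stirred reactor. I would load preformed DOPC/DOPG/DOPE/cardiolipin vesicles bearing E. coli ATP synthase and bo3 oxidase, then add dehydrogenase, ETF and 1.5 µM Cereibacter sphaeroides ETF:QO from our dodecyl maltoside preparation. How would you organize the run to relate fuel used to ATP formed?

Begin by remaking the vesicles with ETF:QO already in the membrane. Supplied afterwards, it passes electrons along, but experience is that acyl-CoA gives no ATP. At 0.5 µM or higher it also depresses synthesis from NADH. The loss occurs in the reactor, so HPLC will see it too. Do not borrow the practice from NDH-2, which does work when pipetted in at 1 µM.

Use your four lipids at 60:20:10:10 by weight, with ubiquinone-10 at 15 nmol/mg. Chill 400 µL of liposomes (10 mg/mL) on ice with 0.5% sodium cholate for 10 minutes. Before removing any detergent, introduce 207 µg synthase, 35 µg oxidase and 119 µg ETF:QO successively. Top up to 500 µL and leave for 15 minutes at 4 °C. Desalt and pellet in the cold (100,000 × g, one hour), then resuspend in 200 µL.

This preparation makes ATP from acyl-CoA, sometimes at only around 1% of the theoretical yield, so size your samples for that. Run it beside a matched reaction with 100 µg/mL gramicidin A and report the difference in ATP.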